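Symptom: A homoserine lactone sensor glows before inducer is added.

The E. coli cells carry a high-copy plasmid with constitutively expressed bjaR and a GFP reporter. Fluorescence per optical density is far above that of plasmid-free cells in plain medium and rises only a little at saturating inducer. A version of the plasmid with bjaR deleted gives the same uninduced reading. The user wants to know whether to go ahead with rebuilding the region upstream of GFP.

Uninduced fluorescence can come from transcription that needs the activator or from transcription that does not. The first kind arises when a LuxR-type activator is in great excess, and cutting its translation about a hundredfold can then lower leak and raise output. Here, deleting bjaR leaves the background unchanged, so BjaR is not its source. Go ahead with the rebuild. Put a strong terminator upstream of the reporter promoter to block readthrough. If the glow persists, reduce that promoter's basal activity. Measure again with and without inducer after each change.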